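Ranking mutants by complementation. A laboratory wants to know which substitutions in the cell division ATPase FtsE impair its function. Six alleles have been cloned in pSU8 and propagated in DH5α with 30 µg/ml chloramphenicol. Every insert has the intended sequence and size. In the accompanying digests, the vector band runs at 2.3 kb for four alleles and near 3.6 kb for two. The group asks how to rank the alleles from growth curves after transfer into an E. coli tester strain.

Recover the two enlarged plasmids afresh at about 10 µg/ml chloramphenicol, and verify all six backbones before comparing growth. A ranking is meaningful only if the plasmids differ solely in the allele.

An intact insert with an extra 1.3 kb of backbone suggests that host IS10 has entered just upstream of cat. DH5α can harbour this element, and ordinary doses can select the insertion when a cloned gene is burdensome. It probably increases resistance, so growth in chloramphenicol could reflect the altered marker as well as FtsE function. Replicating the curves would only reproduce that confusion.

1. Amplify and sequence across the cat promoter in the suspect plasmids. Look for IS10 about 50 bp ahead of the start codon, between duplicated 9 bp sequences.
2. Return to unaffected clones or rebuild them. Use the low dose in plates and broth from transformation onwards for every allele. Confirm that it suppresses both untransformed hosts, raising it only as much as required.
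3. Retain the starting DNA, limit passages and consider verified IS10-free hosts. The tester strain may also carry the element.
4. Digest each variant with enzymes that release the insert without cutting IS10. Accept only a full-length insert with a 2.3 kb backbone. An additional 3.6 kb band indicates a mixture.
5. Establish whether the dose suits these alleles, since the advice comes from few constructs. Grow parallel cultures at 10 and 40 µg/ml for six days, diluting 1:1000 each day. Run daily minipreps against the starting DNA and a stable control plasmid.
6. Record growth curves from verified clones at one common low dose, with wild-type and empty-vector controls. Check the plasmids again at harvest, because mild selection does not guarantee stability.

Rank the alleles using only cultures whose plasmids remained unchanged. Report any allele that cannot be kept intact as unresolved.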